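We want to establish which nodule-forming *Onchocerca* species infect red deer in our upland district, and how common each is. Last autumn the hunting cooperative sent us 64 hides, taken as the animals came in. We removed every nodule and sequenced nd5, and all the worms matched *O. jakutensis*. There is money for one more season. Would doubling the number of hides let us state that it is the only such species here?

Spend the money on attending the skinning. Pulling off a hide takes the *O. jakutensis* nodules with it but tends to leave those of *O. flexuosa* in the back-muscle fascia. You could get your present result even if *O. flexuosa* were common, and more hides or sequencing would not resolve that.

1. Choose deer regardless of visible lumps, and give each hide and carcass matching tags.
2. Before anyone trims the meat, search the fascia from shoulder blades to sacrum, then the thighs.
3. Search the inner hide, especially the lower back and thighs.
4. Log each nodule's surface and region, marking any unavailable surface as unexamined.
5. Identify worms from both surfaces by morphology and nd5.
6. Calculate each prevalence among deer examined in the appropriate tissue.

The evidence for this separation is limited, so tabulate species against surface to see how it holds at your cooperative.

For last autumn, report the proportion with confirmed *O. jakutensis*. State that *O. flexuosa* was inadequately sampled, and give no upper prevalence limit for it.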